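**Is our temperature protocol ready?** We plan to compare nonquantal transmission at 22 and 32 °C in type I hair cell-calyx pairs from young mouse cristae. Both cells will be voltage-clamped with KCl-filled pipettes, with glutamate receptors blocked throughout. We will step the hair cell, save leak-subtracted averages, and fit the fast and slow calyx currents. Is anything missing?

**Best answer:** Contamination by quantal events is the obvious concern, but your blockers cover that.

Notice instead that your stimulating tool is filled with something your detector responds to. If the barrier between them gives way, the stimulus can reach the detector directly and still obey every command. Here, an unsealed hair cell pipette produces graded, time-locked calyx currents with both components, probably by ejecting K+ during depolarization. You could end up reporting the temperature dependence of a leaking electrode.

Save individual raw sweeps, because leak subtraction hides the evidence. Include ±10 mV steps around −100 mV in every block, and accept the block only if the hair cell still shows membrane capacity transients and, on larger steps, voltage-gated currents with tails. Then examine the calyx. Symmetric jumps at onset and offset point to the artifact, as does a slow time constant within about 10% of that from a +10 mV step to the calyx itself. Run these checks at both temperatures, and exclude failed sweeps before averaging.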